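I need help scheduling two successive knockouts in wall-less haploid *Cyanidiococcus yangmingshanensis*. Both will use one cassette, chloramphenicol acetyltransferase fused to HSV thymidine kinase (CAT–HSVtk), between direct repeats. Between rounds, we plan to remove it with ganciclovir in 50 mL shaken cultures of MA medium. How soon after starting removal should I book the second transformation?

Your date depends on a killing step borrowed from other organisms. A drug and marker that work together in one genus may not in the next, and if marked cells survive, waiting is unlikely to uncover the rare ones that have lost the marker.

Here ganciclovir only slightly inhibits CAT–HSVtk cells, although it works in *Galdieria*. Nobody knows why. You would probably reach your booking with cells still resistant to chloramphenicol, and be unable to select the second knockout.

Build the schedule around 5-fluoro-2′-deoxyuridine at 10 µg/mL in chloramphenicol-free MA. Grow the marked strain and wild type with and without it. By day 7, most treated marked cells should be dead and wild type alive. Keep the dead-looking flask, because recombinants emerge at about day 21. Book the transformation for three weeks plus the time needed to isolate clones, confirm excision by PCR, and check that chloramphenicol sensitivity has returned.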